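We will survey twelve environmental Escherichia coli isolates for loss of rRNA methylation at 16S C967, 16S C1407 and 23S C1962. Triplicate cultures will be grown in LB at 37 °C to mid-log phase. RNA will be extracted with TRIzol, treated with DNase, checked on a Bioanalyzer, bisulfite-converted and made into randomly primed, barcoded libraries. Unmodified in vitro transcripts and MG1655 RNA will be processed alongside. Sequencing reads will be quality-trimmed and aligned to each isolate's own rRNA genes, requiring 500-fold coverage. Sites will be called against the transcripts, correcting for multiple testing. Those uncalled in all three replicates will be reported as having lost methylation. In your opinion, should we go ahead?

The first thing I ask is what these cytosines carry when the cells are harvested. All three normally bear 5-methylcytosine, which resists bisulfite deamination, so the chemistry suits the question. Growing cells contain some newly made, incompletely modified rRNA, but mature ribosomes dominate at mid-log phase. That small immature pool should not make a methylated site look bare. The methyl group is also stable through harvesting, TRIzol and DNase treatment.

Next I follow the RNA into bisulfite, where heat and harsh chemistry fragment it. Random priming copes with fragments, and the 500-fold coverage requirement guards against mistaking missing reads for missing methylation. Tightly folded stretches may escape conversion and look methylated, but the unmodified transcripts measure that background in the same sequence context. They may not fold exactly like native rRNA, although once proteins are stripped away I would expect the difference to be small beside a nearly complete methylation signal.

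Could overly harsh conversion, or a high background, erase a real call? Either would also show up in the MG1655 RNA processed alongside, as would an alignment that mishandled converted reads. Nearby 16S C1402 carries a different modification that can partly resist bisulfite, but sequencing resolves it from C1407. Using each isolate's own genes also keeps a genomic C-to-T substitution from passing as conversion.

That leaves the logic of treating an uncalled site as lost. With weak signals this would trouble me, but these sites are normally heavily methylated. At this depth, they should clear a multiple-testing correction easily, so three failures alongside a positive MG1655 result are informative. Partial loss may still be called methylated, which fits a survey for outright loss.

I would go ahead as planned. I am fairly confident that the risk of falsely reporting loss is low, with loss meaning no detectable methylation under these growth conditions.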